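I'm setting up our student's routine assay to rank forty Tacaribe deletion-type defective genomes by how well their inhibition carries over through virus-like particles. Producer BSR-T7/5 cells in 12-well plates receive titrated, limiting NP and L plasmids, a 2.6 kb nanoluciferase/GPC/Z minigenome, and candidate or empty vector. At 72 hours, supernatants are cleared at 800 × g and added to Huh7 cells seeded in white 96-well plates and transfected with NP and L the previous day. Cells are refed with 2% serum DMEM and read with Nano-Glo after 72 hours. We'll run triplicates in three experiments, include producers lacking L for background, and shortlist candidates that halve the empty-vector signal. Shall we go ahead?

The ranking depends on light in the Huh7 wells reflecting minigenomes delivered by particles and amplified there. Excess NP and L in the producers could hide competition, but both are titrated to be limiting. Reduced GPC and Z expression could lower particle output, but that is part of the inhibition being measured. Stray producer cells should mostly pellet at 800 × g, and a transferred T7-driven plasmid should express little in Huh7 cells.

Refeeding should also remove most free nanoluciferase. However, if excess NP and L could hide competition in the producers, what prevents the same thing in the targets? They are transfected with both plasmids, and nothing says that those doses are limiting. A defective genome that inhibits by taking up scarce replication machinery would lose much of its effect where that machinery is abundant. Candidates might still reduce the amount of minigenome delivered, but 72 hours of assisted amplification, with possible further spread through the encoded GPC and Z, could narrow that difference too.

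Both effects would move candidate readings toward the empty-vector value. Their size cannot be predicted from the protocol, but even partial compression matters when the shortlist requires a halving. The screen could look strong and reproducible while rejecting real inhibitors.

The plan should therefore change to use untransfected Huh7 cells for ranking, relying on the NP and L packaged in the particles and on the bright reporter. One pilot should come first, with empty vector and a few candidates tested on targets with and without helpers. It must show that the untransfected control signal is clearly above the no-L background and drops with supernatant dilution. Inhibition that appears only without helpers would confirm the masking.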